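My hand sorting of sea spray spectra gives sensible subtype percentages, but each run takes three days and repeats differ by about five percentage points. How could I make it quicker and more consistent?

I'd turn your sorting criteria into a script and review only the borderline spectra by hand. Your sorted runs already give you the reference data to build it.

Recalibrate each spectrum, normalise it to total ion signal, and integrate the markers you use by eye, such as sodium, magnesium, potassium, calcium, salt clusters and organic fragments. Plot their ratios for 100 to 200 clear examples of each subtype and set thresholds between the groups. Keep an unclassified category, test against a separate run, and then freeze the rules. Processing should take minutes, plus an hour or two of review.

If simple thresholds don't separate the subtypes, train a random forest on your labels. Clustering with ART-2a or k-means is better if you suspect there are types you haven't named yet.

Before starting, sort the same 200 spectra twice, shuffled and with the labels hidden. If your decisions change, tighten the definitions of the subtypes you confuse. If they agree, the scatter probably comes from counting statistics or real variation between runs, which automation won't remove. A subtype at 50% has a 95% margin of about five percentage points with 400 spectra, falling to two with 2,500, so use the time saved to include more particles.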